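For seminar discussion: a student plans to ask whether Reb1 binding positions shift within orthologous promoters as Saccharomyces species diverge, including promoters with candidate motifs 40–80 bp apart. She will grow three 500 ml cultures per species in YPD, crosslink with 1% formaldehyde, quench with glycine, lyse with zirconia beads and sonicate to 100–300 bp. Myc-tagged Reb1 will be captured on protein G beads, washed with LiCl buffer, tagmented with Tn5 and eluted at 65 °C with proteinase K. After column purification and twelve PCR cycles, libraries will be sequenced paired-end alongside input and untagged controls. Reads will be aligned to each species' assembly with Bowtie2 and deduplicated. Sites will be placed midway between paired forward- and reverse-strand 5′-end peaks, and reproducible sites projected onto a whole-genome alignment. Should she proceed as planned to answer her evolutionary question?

It helps to ask what physically creates the read ends she will use to place each site. In this protocol, they mark where Tn5 inserted into sonicated, bead-bound chromatin. Nothing trims the DNA back to the crosslinked protein. The forward and reverse peaks will therefore reflect accessible DNA, neighbouring nucleosomes and transposase sequence preference, as well as Reb1. For a strong, isolated site, their midpoint may land reasonably near the motif. With fragments of 100–300 bp, however, sites 40–80 bp apart will often be recovered together, and their signals may merge or be paired incorrectly.

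That is particularly dangerous for an evolutionary comparison. A change in relative occupancy between two fixed sites could move the merged peak and look like relocation. Diverged flanking sequence or a shifted nucleosome could do the same by changing where Tn5 inserts, while a real short move could be blurred away. All three cultures would reproduce these errors. Input and untagged controls would look fine, because they assess background and enrichment without testing positional accuracy. Paired-end sequencing describes the fragments precisely, but does not reveal where Reb1 sat within them.

Other concerns carry less weight. Aligning to each species' own assembly avoids most reference bias, and Saccharomyces promoters are generally similar enough for projection, although positions beside gaps are less certain. The shared Myc tag avoids differences in antibody recognition between species. Twelve PCR cycles are reasonable, and the untagged samples should expose spurious enrichment at highly transcribed genes.

I would not proceed as planned, because the risk of mistaking library effects for binding shifts is high at the closely spaced promoters. She should make one change, replacing the tagmentation-only preparation with ChIP-exo or ChIP-nexus. On-bead lambda exonuclease digestion stops near the crosslink, so paired strand peaks then bracket individual sites, roughly to within several base pairs. I am confident that her current method could compare promoter occupancy, but doubt that it could reliably establish shifts this small.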